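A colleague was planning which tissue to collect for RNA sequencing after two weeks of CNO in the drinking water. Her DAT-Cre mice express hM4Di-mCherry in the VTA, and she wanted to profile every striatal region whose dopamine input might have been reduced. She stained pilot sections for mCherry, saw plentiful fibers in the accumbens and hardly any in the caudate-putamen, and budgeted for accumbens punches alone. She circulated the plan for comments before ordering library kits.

Sampling where the tag is bright is the natural first choice, but it may discard tissue she needs. The tag follows the receptor, which can be undetectable in some axons even with antibody staining. CNO in drinking water reaches the cell bodies and can reduce output along those axons as well. Her pilot therefore does not exclude the caudate-putamen.

She should draw the dissection map from unfused mCherry. Existing controls will serve if their serotype, promoter, titer, volume, coordinates and expression time are comparable. After confirming similar midbrain labeling and checking for nigral spread, she should stain and image matching striatal levels from both groups identically. Any additional territory belongs on the sampling list as potentially affected. If the maps agree, prioritizing the accumbens is justified, although calling another region spared requires release measurements with and without CNO.

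How much the fusion misses is not well established, so this comparison must come from her own preparation. Until it is done, she should collect and freeze dorsal punches too.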